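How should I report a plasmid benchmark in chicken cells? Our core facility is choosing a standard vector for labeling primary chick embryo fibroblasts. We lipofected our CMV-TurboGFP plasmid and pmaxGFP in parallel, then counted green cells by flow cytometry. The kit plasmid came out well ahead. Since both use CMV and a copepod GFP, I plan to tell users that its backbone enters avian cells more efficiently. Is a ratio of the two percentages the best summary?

That ratio would credit the backbone with an advantage that may belong to its fluorescent protein. Replacing the pmaxGFP reporter with its nonaggregating relative TurboGFP makes cells dimmer, and weak expressers then get counted as negative even though they received DNA.

Build one more plasmid before advising anyone: the kit backbone carrying your TurboGFP, with the same translation start context and position in the transcript. Run all three at equal molar doses on several days, setting the gate with a nonfluorescent plasmid.

For each day, divide your plasmid's result by the new plasmid's result. That is the vector comparison your users need. Then divide the new plasmid's result by that of pmaxGFP to see what the reporter contributes. Do this for intensity as well as percentage. Support for the reporter effect is narrow, so do not assume its size in chick cells.

Also look for positives merging into the negative peak, which signals sensitivity to brightness. To say that a plasmid enters more efficiently, measure uptake, for example by qPCR on isolated nuclei.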